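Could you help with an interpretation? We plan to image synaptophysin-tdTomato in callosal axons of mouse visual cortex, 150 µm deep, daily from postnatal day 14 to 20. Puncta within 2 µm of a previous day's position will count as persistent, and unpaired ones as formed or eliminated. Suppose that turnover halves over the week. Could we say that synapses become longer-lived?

Your scoring assumes that an object which persists will look the same at the next observation. When ordinary objects vary on their own, a method that flags every difference reports that variation as events, and the false ones can rival the real.

Crystallographers meet this when they detect bound compounds as departures from the average of many protein crystals. Floppy loops sit differently in each crystal, and register as binding where nothing has bound.

Your floppy loop is a punctum that travels more than 2 µm, giving one elimination and one formation. Both rates will be too high. Travel also happens to decline with age, so the excess is probably greatest early on, and turnover could fall with no change in lifetime. Nobody has measured the excess, so there is no correction to subtract.

Young presynaptic puncta move, split and merge within minutes, which makes daily matching unreliable. Large ones move too, so filtering won't fix it, and a wider radius just catches neighbours. Report net density change from your daily stacks, as 100 × (D₂ − D₁)/D₁, where D is puncta per volume. Then add movies at each age, at 30-second intervals for up to 30 minutes, and track individuals only within those.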